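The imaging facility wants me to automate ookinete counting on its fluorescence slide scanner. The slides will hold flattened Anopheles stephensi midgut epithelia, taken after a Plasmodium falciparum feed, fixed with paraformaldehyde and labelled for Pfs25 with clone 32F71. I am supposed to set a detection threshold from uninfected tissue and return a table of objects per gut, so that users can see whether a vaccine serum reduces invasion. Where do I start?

I should start with whether there will be anything in the images to detect. This clone misses ookinetes in paraformaldehyde-fixed sheets, so my software could return zero for a heavily infected gut. A threshold based on uninfected tissue only limits false positives.

The evidence is slim, from a single staining protocol, so our scanner and preparation need their own check. Autofluorescence hiding a faint signal is one possible cause, but an altered epitope or poor antibody access could also explain it. I cannot count on image processing to help.

I will request susceptible mosquitoes infected without the vaccine serum, dissected at 24–32 hours, and run them through the whole pipeline beside uninfected guts. Some must be kept for day 10 oocyst counts. I will accept the stain if I can see ookinetes within the epithelium and the uninfected scans are clear. Many oocysts with empty scans will mean detection failed, while an absence of both will mean repeating the feed.

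Until it passes, I will withhold automated counts and have invasion scored in complete Giemsa-stained serial sections.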